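A result cannot be verified by a procedure that inherits its errors. When bacteria are identified from gene sequences, slight mistakes in a reference alignment can place them in the wrong genus. Resampling the data or changing the tree-building method offers false reassurance, because every analysis starts from that alignment.

Protein export assays pose a related problem. A cargo released from a molecular tether can appear delayed in long-starved cells while other assays show normal transport, possibly because untethering slows. Further cargoes using that tether would carry the same uncertainty. Both cases need evidence that bypasses the shared step.

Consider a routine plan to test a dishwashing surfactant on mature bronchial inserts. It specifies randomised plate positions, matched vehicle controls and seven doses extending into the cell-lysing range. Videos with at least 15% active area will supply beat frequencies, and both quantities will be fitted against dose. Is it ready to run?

The filter and the measurement again share an input, so a misleading input can pass unchallenged. Pixel fluctuations correspond to the alignment or tether, and area and frequency to the trees or cargoes. Both can remain substantial in mostly dead epithelium, possibly owing to detached cells, making lethal doses look tolerable.

The plan needs independent survival measurements, because active area is an insufficient validity check. Add lactate dehydrogenase release, resistance and resazurin on the filmed inserts. No viability cutoff is validated, so test 50% of vehicle against pilot histology. Exclude inserts with corroborated low viability from both fits. If too few doses remain, report the highest no-effect and lowest effect doses.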